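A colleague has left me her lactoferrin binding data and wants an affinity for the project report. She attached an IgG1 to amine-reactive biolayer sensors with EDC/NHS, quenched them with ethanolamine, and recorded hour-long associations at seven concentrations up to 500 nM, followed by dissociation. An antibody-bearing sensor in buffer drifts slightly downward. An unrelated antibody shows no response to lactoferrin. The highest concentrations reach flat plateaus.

I'll subtract the antibody-bearing buffer sensor from every trace and fit the concentration series as usual. That reference should represent the background drift well here.

Long associations at high concentration would give me pause if protein A or an Fc receptor were holding the antibody. Some antibodies leave those surfaces faster after binding antigen, so a buffer reference understates the loss and a plateau can hide shedding. But she used EDC/NHS. This antibody is attached covalently, and there is no capture interaction for lactoferrin to loosen. I need neither an extended release test nor an extra loss term.

After aligning baselines and subtracting, I'll fit association and dissociation globally, starting with a 1:1 model, and calculate KD = koff/kon. I'll check that the residuals show no systematic pattern and that the dissociation falls enough to define koff. If enough concentrations have leveled off, I can cross-check with Req = Rmax·C/(KD + C), where Req is the equilibrium response, Rmax is the saturating response and C is the lactoferrin concentration. Then I'll report the affinity with its uncertainty.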